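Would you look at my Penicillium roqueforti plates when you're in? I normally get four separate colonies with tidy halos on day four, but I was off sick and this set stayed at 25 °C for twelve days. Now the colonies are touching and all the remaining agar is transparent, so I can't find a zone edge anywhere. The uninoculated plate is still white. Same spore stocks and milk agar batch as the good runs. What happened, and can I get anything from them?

It sounds as though they simply incubated too long. Protease kept diffusing and digesting casein for eight extra days, until the halos merged and the whole plate cleared. The white uninoculated plate shows that the medium didn't clear by itself, so there's no reason to suspect your agar or spores.

You can't recover zone sizes or work back to day four, but the plates have some use:

- Photograph them beside the control on a dark background and record "complete clearing at day 12, zones not measurable". Keep them out of your day four averages.
- Count each plate as positive for proteolysis. If the four colonies are different strains, you can't score them individually, since one could have cleared the agar around its neighbours.
- You could subculture if you had to, but your spore stocks are safer now that the colonies are touching.

I'd set up a fresh set with the same stocks and medium at 25 °C and read it on day four as usual. Do that before handling the old plates, and keep their lids on, as they'll be loaded with spores.

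If you're away again, ask someone to photograph the undersides with a ruler on day four. The fridge will buy you a day or so, but P. roqueforti and its enzymes keep working slowly in the cold.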